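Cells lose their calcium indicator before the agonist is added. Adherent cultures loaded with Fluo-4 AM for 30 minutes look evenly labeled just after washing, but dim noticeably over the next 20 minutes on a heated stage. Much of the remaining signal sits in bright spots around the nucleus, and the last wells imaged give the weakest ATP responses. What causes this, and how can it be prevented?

The cells are most likely pumping out the dye through organic anion transporters, while some is sequestered in organelles, producing the perinuclear spots. Both processes accelerate with warmth, so the last wells have the least cytosolic indicator.

Include 1 to 2.5 mM probenecid in the loading, wash and imaging buffers, checking the pH. Load about 2 µM Fluo-4 AM with 0.02% Pluronic F-127 for 30 to 45 minutes at room temperature, then wash and allow 20 minutes for de-esterification. Image at room temperature, or stagger loading and warm each batch just before use. Comparing wells with and without probenecid will confirm efflux.

Probenecid inhibits pannexin 1 and can inhibit P2X7, so if those matter to your ATP response, use a better retained dye such as Cal-520 AM.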